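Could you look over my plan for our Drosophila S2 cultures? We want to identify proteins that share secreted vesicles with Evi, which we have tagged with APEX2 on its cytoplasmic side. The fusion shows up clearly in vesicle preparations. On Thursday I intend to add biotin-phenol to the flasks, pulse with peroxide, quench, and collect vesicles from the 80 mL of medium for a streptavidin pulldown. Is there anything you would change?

I would reverse the order. In the flask, your cells may label well while the vesicles stay blank, possibly because they are so dilute. Collecting them later cannot supply the missing biotin.

Take the untreated medium, spin out cells and debris, ultrafilter to about 8 mL, and pellet by polymer precipitation. Without lysing or disturbing that pellet, apply 500 µM biotin-phenol for 30 minutes and then 1 mM peroxide for one minute. Quench immediately. This advice comes from limited work in human cells, so check that your fly vesicles give a peroxide-dependent streptavidin smear.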